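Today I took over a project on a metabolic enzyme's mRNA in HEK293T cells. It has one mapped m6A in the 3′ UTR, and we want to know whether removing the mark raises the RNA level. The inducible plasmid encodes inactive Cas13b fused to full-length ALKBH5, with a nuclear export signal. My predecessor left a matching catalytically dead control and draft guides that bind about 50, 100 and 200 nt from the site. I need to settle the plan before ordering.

Is there any reason to move these guides? I would have to if the editor were inactive LwaCas13a joined by a short linker to the isolated ALKBH5 catalytic domain. That construct needs its spacer over the adenosine, possibly because the trimmed enzyme holds RNA only weakly. Our plasmid has full-length ALKBH5 on Cas13b, which is reported to act from far greater distances than these. Flanking guides are a sound choice, and they leave the base unpaired, as ALKBH5 prefers. I will keep the drafts.

First, I will confirm that each target is unique and present in the expressed isoform, and that each spacer is its reverse complement. I will clone them into the matching Cas13b scaffold. Having three distances gives me the ordinary check on which position works best here.

Second, I will transfect each guide with the editor, induce, and allow about 24 hours for expression. Alongside these I will run uninduced cells, a non-targeting guide, and each targeting guide with the dead demethylase.

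Third, I will measure the site by SELECT, the elongation and ligation qPCR assay. For each sample, ΔCt is the Ct at the site minus the Ct at an unmethylated position on the same transcript. Subtracting the uninduced ΔCt from the induced ΔCt gives ΔΔCt, and relative product is 2^(−ΔΔCt). A value above 1 points to less methylation. I will keep the guide with the largest reproducible increase over its controls.

Fourth, since this editor can reach a long way, I will assay any other candidate sites on the transcript before crediting an effect to this one.

Finally, I will measure the mRNA by RT-qPCR in independent replicates. If it rises with the active editor beyond any change with the dead version, that supports a role for the methyl group. The three guides can be ordered as drafted.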